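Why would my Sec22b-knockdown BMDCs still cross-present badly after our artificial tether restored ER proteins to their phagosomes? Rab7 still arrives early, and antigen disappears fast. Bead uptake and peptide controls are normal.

Most likely, the tether restored ER proximity without correcting phagosome maturation. Early Rab7 and rapid antigen loss suggest that antigen is still destroyed before it can be presented. Sec22b knockdown can deplete the storage endosomes carrying insulin-regulated aminopeptidase (IRAP), which slow maturation and supply peptide trimming. A tether wouldn't necessarily replace these, or Sec22b's other roles in restraining lysosome fusion, including lipid exchange at contact sites.

First stain IRAP and syntaxin 6 in control, knockdown and tethered knockdown cells, plotting each against residual Sec22b per cell. The loss may be hairpin-specific and isn't proven to cause the defect, so if both fall, compare with IRAP-knockout cells (an inhibitor won't mimic the faster maturation). If both are normal, this explanation is unlikely.

Then titrate leupeptin (roughly 2 to 20 µM) or chloroquine (10 to 50 µM) during the antigen pulse and chase. Compare the same three groups, fix before adding T cells, and keep your peptide controls. Measure OVA remaining on recovered beads at 30, 60 and 120 minutes. Aim for control degradation rates, since complete inhibition can also block processing. If presentation recovers, excessive proteolysis is your bottleneck.

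If antigen survives but presentation stays poor, IRAP trimming may still be missing, or the ER proteins may sit beside the phagosomal membrane without entering it. Ordinary confocal imaging and phagosome blots can't distinguish contact from fusion. Check TAP-dependent peptide import into isolated phagosomes, and antigen export with a beta-lactamase assay. Defects there would suggest that you need Sec22b-mediated fusion.

The third possibility is an off-target effect of the hairpin. Run hairpin-resistant Sec22b alongside the tether, checking endosomes and presentation, since rescue by Sec22b alone would show that tethering is insufficient. If neither rescues despite good expression, move to a CRISPR knockout before redesigning the tether.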